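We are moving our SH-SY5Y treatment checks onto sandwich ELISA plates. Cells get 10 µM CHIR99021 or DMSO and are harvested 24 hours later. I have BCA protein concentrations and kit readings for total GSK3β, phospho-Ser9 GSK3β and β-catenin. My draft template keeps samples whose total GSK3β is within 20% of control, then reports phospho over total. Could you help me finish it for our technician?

Remove the 20% filter first, because it could exclude successful treatments. This exposure can leave SH-SY5Y cells with less GSK3β protein as well as less activity, and an ELISA will register that loss too. Have the template express each analyte per milligram of BCA protein, then divide by matched DMSO. Accept samples with comparable protein input whose β-catenin clears a cutoff set beyond vehicle scatter in your own pilot runs. Keep phospho/total as a descriptive column beside its two components, since a falling denominator lifts it even when phosphorylated protein has not increased.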